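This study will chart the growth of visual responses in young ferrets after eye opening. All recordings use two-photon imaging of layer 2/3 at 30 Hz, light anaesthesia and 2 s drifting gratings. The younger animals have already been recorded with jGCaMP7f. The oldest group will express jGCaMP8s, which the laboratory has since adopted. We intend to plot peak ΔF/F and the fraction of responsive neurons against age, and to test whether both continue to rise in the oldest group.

Age and indicator change together, so raw amplitudes will not be plotted on one scale. For 30 Hz grating responses in mouse V1, jGCaMP8s gives roughly 1.9 times the jGCaMP7f peak, which could masquerade as maturation. Single-spike sensitivity cannot supply the correction: jGCaMP8m and jGCaMP8f also beat jGCaMP7f on that measure, yet give about 0.85 and 0.4 times its grating peaks. Frames miss fast-decaying peaks, and build-up across spikes probably differs too.

The mouse factors are approximate and may not hold in ferrets. We will therefore record both indicators at one shared age, with identical stimuli, frame rate and trial count.

We will subtract 0.7 times the neuropil signal, take F0 from the preceding 0.7 s, and score each animal by the 75th percentile of preferred-stimulus peak ΔF/F. Older scores will be divided by the measured jGCaMP8s-to-jGCaMP7f ratio, carrying its uncertainty forward.

Responsiveness will require a stimulus-evoked increase by one-way ANOVA at P < 0.01. Because jGCaMP8s reveals more responsive cells, fractions will be compared only within an indicator.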